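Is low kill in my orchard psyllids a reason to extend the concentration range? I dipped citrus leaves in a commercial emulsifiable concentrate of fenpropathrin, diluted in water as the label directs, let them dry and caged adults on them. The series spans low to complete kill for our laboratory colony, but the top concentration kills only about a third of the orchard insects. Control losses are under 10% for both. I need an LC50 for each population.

Yes, extend it. Weak contact activity can be misleading when a pure lipophilic compound is applied without surfactant, and that calls for 0.01% Tween-80 before higher doses. Your commercial concentrate already contains surfactants, however, and it kills the laboratory colony, so there is no reason to add more. Add doubling concentrations until orchard mortality runs well past half, testing the colony alongside. Correct for control deaths, fit both curves, and report the LC50s and their ratio with confidence intervals. Reduced susceptibility in the orchard population is the reasonable reading.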